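A hasty reader, seeing soluble protein stay level in a yeast mutant after synthesis is blocked, would decide that its prion aggregates release nothing. But stable aggregates continually capture protein, and the level normally falls. Holding it steady can take substantial release. An unchanged amount shows only that opposing flows balance, which matters for requests to our cytometry facility like this one.

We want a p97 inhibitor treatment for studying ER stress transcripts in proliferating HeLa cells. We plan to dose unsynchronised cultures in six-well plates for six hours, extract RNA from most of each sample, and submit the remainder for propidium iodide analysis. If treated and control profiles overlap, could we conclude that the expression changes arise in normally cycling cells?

Here too, a steady amount is being asked to certify an unchanged process, when two altered flows could offset each other. Each phase is a pool, filled from the preceding phase and drained into the next. In yeast, one flow rises to meet the other, whereas here both can dwindle together. Overlapping profiles could thus lead you to describe RNA from arrested cells as coming from cycling ones.

This is a real risk, because six hours of p97 inhibition appears to stall human cells throughout the cycle without reshaping the profile. Please label companion wells with 10 µM EdU for 30 minutes, then wash it out before adding drug or vehicle. Bring us samples from zero, three and six hours, plus the time when controls finish S phase. We will check whether the labelled cells move towards 4N at the control pace.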